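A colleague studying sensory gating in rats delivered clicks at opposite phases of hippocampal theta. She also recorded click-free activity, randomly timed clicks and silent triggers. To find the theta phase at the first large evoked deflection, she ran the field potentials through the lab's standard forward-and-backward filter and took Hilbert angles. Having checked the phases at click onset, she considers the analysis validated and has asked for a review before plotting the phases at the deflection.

The onset check does not validate the later phases. Forward-and-backward filtering lets activity after the deflection influence the estimate at it. A large evoked wave shared by both groups can drag them toward one angle within tens of milliseconds, however cleanly they were opposed at the click. She could then wrongly conclude that the trigger missed or that theta was reset.

I recommend the following reanalysis.

First, obtain each rat's theta frequency f from the click-free spectrum with its 1/f background removed. Measure the deflection's latency L, in seconds, from the random clicks. With peaks defined as 0°, the onset target for any desired phase at the deflection is (desired phase − 360° × f × L) modulo 360°.

Second, and most importantly, estimate phase without later samples. For each trial, Fourier transform one unfiltered stretch ending at the click and another ending at L. Set negative frequencies to zero, double the positive ones, and multiply by the complex response of a causal 0.75f to 1.25f band-pass. Transform back and keep the angle of the endpoint. This is the endpoint-corrected Hilbert transform.

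Third, score the trigger at the click, using the trial mean of exp(i × (measured − target)) with angles in radians. Its direction gives bias and its magnitude gives consistency. The score will be optimistic if the trigger used the same algorithm.

Fourth, report causal phases at L, expecting roughly opposite means. Filter lag makes these largely a projection of earlier theta, so a real perturbation remains possible.

Finally, measure the distortion in these animals, since the reasoning comes from human alpha and weaker responses should distort less. Overlay both estimates through time, watching for one group's amplitude to sag as its phase flips. Then add the mean random-click response to the silent trials and process them both ways. If her original pipeline merges those too, simple addition is enough to produce the effect.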